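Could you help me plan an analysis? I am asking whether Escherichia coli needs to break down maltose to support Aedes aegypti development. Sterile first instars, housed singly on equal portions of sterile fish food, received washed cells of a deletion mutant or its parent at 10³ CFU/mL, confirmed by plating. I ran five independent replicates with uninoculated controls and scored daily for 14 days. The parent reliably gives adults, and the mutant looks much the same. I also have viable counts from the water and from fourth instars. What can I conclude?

You can analyse this as a straightforward comparison of mutant and parent. Similar adult yields can mislead when larvae receive around 10⁸ CFU/mL, probably because so many broth-grown cells bring nutrients that cover for the missing pathway. You started with 10³ washed cells per mL, so your bacteria had to build their biomass from the fish food. The comparison already tests their metabolism, and you do not need another dose.

1. Check the controls. Uninoculated larvae should have remained sterile and stalled. Investigate any replicate in which they developed.
2. Classify every larva at day 14 as an adult, still immature or dead. Keep deaths in the denominator, and tabulate the outcomes by strain and replicate.
3. Compare the viable counts on a log scale, both in the water over time and in fourth instars. These show whether the mutant multiplied and colonised as well as its parent.
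4. Fit a binomial mixed model to the inoculated groups, using adult ~ strain + (1 | replicate). The random term allows for differences between batches.
5. Decide what loss of adults would matter biologically, then obtain the difference in adult probability with its 95% confidence interval. A nonsignificant test alone does not establish equivalence.
6. Interpret the interval. If it excludes a meaningful loss, call the pathway dispensable for adult yield under your conditions. If it spans both no effect and a meaningful loss, add independent replicates of the same design.
7. If a deficit does emerge, return to the counts. Normal counts point to a metabolic contribution, whereas reduced counts may simply mean poor growth or colonisation. Confirm any deficit by restoring the gene.

State the host, inoculum and diet beside your conclusion, since a different food could place different demands on the bacteria.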